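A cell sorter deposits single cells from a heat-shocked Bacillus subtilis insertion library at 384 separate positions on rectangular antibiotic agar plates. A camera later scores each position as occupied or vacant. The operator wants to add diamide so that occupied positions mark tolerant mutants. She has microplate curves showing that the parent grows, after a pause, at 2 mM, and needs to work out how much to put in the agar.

Reaction with thiols consumes diamide. With concentration C, cell density n and removal rate q per cell, broth clears in roughly C/(nq). Recovery can therefore reflect cell numbers. A sorted cell has no close helpers, and diffusion replaces what it removes, so its limit can be about tenfold lower.

This mechanism is likely but unproven, so measure the limit. Sort identically treated cells onto fresh antibiotic plates containing 0, 50, 100, 200, 300 and 400 µM. Select the level leaving occasional distinct colonies without weak background growth at 40 hours. Keep the steps close, since a twofold error can spoil selection.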